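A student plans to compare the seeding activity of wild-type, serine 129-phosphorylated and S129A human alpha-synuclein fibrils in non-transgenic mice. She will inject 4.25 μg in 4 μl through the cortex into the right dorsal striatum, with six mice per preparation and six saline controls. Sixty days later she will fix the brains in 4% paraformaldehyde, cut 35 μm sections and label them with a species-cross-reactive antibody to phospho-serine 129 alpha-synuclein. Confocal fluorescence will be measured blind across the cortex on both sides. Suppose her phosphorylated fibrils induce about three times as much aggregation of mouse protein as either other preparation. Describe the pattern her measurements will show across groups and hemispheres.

My first concern is that the antibody recognises one of the inocula directly. The phosphorylated human fibrils arrive carrying the epitope, so could they spread into the cortex and pass for new mouse aggregates?

I'll compare the amounts. At about 14.5 kDa, 4.25 μg is roughly 300 pmol of subunits, delivered once and mostly into the striatum. Some will reflux along the needle track, and some will travel up cortical axons. However, internalised fibrils are trimmed and degraded over roughly days to weeks, and the exposed C-terminal tail carrying serine 129 is especially vulnerable to proteases and phosphatases. The brain, meanwhile, holds roughly tens of micrograms of its own alpha-synuclein, continually replenished, which feeds inclusions that become heavily phosphorylated. To rival that signal, a substantial share of the inoculum would have to disperse across the cortex and keep its epitope for sixty days. I can imagine a little residue near the track, but it is unlikely to dominate a cortex-wide measurement.

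Could S129A look falsely inactive because it cannot be phosphorylated? I don't think so, because the mouse protein it recruits still has serine 129. Nor do I expect a ceiling to erase the differences. Human fibrils seed mouse protein relatively inefficiently, and at two months only a minority of cortical neurons should contain inclusions, leaving plenty of substrate.

I therefore expect the phosphorylated group to show the strongest cortical signal, roughly three times either other fibril group after background subtraction. Wild type and S129A should be similar to each other, with saline near background. In each fibril group, the right cortex should be brighter than the left, where weaker pathology arises through crossed corticostriatal and callosal connections. The left-sided signal should be clearest with phosphorylated fibrils and may be barely detectable with the other two.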